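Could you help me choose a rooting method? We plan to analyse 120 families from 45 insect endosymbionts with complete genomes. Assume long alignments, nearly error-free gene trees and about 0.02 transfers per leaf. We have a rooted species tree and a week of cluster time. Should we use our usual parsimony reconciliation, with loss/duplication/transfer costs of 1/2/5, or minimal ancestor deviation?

Assembly gaps posing as losses would be the common worry, but your genomes are complete.

You would be choosing roots by a score that lets transfer explain away conflict, which may allow wrong roots to fit too easily. That approach breaks down when transfers are numerous, or when they are moderately frequent and the trees also contain appreciable error. Minimal ancestor deviation then beats even tuned reconciliation, whose roots slide toward the tips under heavy transfer.

Your families meet neither condition. With trees this accurate, reconciliation is preferred up to roughly 0.1 transfers per leaf, and you are at a fifth of that. Your costs are also the recommended ones, since charging 5 for a transfer places roots better than charging 3. Run the reconciliation as usual at 1/2/5, and take the lowest-cost root for each family.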